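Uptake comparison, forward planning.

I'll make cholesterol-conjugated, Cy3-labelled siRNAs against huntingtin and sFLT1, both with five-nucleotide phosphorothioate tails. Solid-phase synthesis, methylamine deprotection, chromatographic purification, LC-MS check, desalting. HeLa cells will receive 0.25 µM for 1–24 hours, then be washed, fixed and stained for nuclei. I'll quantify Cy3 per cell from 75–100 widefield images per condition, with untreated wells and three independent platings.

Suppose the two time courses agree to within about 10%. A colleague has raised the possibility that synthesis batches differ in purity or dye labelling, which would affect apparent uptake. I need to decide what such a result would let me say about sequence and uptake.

Your colleague's concern depends on how different the batches could be after purification. Cy3 added during solid-phase synthesis gives one dye per full-length labelled strand, chromatography separates unlabelled and unconjugated material well, and LC-MS confirms the product. The remaining differences are probably of the order of 5–10%. To hide a twofold difference in uptake, one batch would need to be about half as bright or half as concentrated, and in just the direction that cancels the biology. Neighbouring bases can alter Cy3 brightness somewhat, but the same coincidence would be required. Comparing the stocks' dye-to-RNA absorbance and fluorescence is an easy way to put a number on this.

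I also considered whether a shared ceiling could force the curves together. At 0.25 µM, 0.5 ml of medium holds about 125 pmol, or roughly a billion molecules per cell for 50,000–100,000 cells. Even a generous uptake of ten million molecules per cell would remove only about 1%, so the supply should not run out. Cholesterol-driven entry involves high-capacity membrane association followed by endocytosis, and although accumulation may level off late, your early points would still expose a substantial difference in rate, provided the images are not saturated.

Agreement within about 10% across the time course would therefore support the straightforward reading: these two sequences, on the same cholesterol and phosphorothioate scaffold, are taken up similarly by HeLa cells at 0.25 µM over 1–24 hours. That fits uptake being governed mainly by the shared chemistry, and batch variation is not a good reason to withhold the conclusion. Word it as no appreciable sequence effect on cell-associated siRNA for this pair, since two sequences do not establish a universal rule and total Cy3 does not measure delivery to the cytosol.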